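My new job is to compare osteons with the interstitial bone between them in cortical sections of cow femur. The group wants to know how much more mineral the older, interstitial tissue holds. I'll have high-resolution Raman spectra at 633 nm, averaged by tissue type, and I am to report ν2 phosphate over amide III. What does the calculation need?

Above all, my numerator must omit the 393 cm⁻¹ shoulder. It is organic, so lumping it in raises both tissues' ratios. I also need the baseline anchored clear of 380–410 cm⁻¹, or I could shave away mineral signal.

These averages suit a fit across 375–500 cm⁻¹, with one Gaussian near 392 cm⁻¹ for the shoulder and four for phosphate. Matrix contributes beneath the band as well, and I can't assume that fitting removes that share. I'll fit both tissues identically and carry only the four phosphate areas forward.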